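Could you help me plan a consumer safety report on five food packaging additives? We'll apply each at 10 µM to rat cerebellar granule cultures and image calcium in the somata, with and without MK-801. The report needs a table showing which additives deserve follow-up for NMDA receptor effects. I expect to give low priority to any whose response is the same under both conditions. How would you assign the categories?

A somatic calcium rise can be untouched by MK-801 while NMDA receptors admit substantial calcium. The flame retardant TBBPA does this in granule cultures without added magnesium, so check your additives before downgrading them.

Image several concentrations, and follow each negative result with ⁴⁵Ca uptake, with and without MK-801. Subtract the corresponding vehicle or MK-801-only counts, since the blocker itself roughly halves resting uptake. Flag an additive if MK-801 reduces either its somatic rise or its evoked uptake. Enter "no detectable NMDA receptor contribution" when neither falls, and mark imaging negatives without uptake data "influx unresolved."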